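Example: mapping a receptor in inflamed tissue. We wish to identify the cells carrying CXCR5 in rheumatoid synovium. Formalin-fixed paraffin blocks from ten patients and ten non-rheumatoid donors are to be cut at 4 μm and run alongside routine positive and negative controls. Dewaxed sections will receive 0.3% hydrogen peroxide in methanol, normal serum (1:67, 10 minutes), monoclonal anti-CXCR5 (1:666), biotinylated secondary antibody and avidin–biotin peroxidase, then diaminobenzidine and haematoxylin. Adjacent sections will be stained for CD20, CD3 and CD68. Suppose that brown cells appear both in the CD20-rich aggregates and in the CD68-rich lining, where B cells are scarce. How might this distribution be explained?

The primary antibody binds its antigen, the secondary antibody and avidin–biotin complex bring peroxidase to that spot, and the enzyme deposits brown diaminobenzidine. The stain thus marks the receptor on whatever cell carries it, while the adjacent sections show which cell types occupy each area.

Macrophages invite a second look, because they can contain their own peroxidase or brown haemosiderin and can bind reagents nonspecifically. However, the peroxide step quenches the enzyme, and the serum reduces nonspecific binding. Pigment or background from the detection reagents would also appear in the negative control, so with that control clean, these do not explain the lining stain.

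The natural explanation is that more than one cell type carries CXCR5. In the aggregates, the stained cells are mainly B cells, as expected for the CXCL13 receptor, probably with some follicular helper-like T cells where CD3 overlaps. In the lining, the match with CD68 points to macrophage-like synoviocytes. Adjacent sections match regions better than single cells, so double staining would show whether the intermingled lining fibroblasts also contribute.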